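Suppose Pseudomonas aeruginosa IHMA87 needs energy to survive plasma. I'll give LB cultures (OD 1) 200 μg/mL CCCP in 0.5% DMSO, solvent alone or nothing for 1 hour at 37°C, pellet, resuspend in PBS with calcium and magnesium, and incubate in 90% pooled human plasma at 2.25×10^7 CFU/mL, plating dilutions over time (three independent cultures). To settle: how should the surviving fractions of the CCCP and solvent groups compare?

The CCCP group should have a lower surviving fraction than the solvent group, with its counts falling further and possibly dropping below detection. The solvent and untreated groups should look alike, since an hour in 0.5% DMSO is well tolerated.

CCCP carries protons across the inner membrane, collapsing the proton motive force and depleting ATP. Pretreated cells therefore meet complement short of energy. If withstanding it requires active processes, fewer will get through the initial attack. The premise sets the direction of this difference, but not its size.

Could CCCP simply be killing the cells? The dose is high, roughly 1 mM, but P. aeruginosa tolerates uncouplers unusually well because of its restrictive outer membrane and efflux pumps, and an hour's exposure should mainly arrest growth. Each surviving fraction is also calculated against that group's own viable count on entering plasma, so any cells killed during pretreatment are missing from both numerator and denominator. To mimic the effect, CCCP would have to go on killing heavily after its removal. That is unlikely once the cells have been pelleted, resuspended and diluted into plasma, where albumin will bind much of the remaining drug.

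I'll divide each count by its time-zero CFU and compare log surviving fractions across the three cultures, expecting CCCP to fall below solvent and solvent to match untreated.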